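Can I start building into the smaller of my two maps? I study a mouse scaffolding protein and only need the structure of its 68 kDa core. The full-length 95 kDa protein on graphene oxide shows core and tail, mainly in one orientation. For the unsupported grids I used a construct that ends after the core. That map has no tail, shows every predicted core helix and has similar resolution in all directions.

A quick comparison might blame the absent tail on damage during freezing, but your unsupported construct never had one. Had the same full-length protein looked short in ice and whole on graphene oxide, it would be worth setting aside the main partial classes and reclassifying in 2D to find intact survivors. Here the map already accounts for everything you put on the grid.

Go ahead and build to the detail your resolution supports, with the usual half-map and model-to-map validation. Keep the graphene oxide particles separate, since they are a different construct.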